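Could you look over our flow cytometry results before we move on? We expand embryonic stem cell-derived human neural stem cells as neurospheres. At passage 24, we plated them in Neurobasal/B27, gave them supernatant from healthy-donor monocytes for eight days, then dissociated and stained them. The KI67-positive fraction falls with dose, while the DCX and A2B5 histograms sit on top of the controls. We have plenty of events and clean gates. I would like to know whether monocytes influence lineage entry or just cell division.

Your data support reduced proliferation, but lineage entry is still an open question. Neurobasal/B27 can mask the differentiation response to monocyte-conditioned medium while KI67 falls anyway, and by passage 24 the glial response may be gone. Collecting more events cannot recover a change that the culture prevented. Repeat the assay with younger cells in KnockOut DMEM/F-12.

1. Thaw cells below passage 10. Sphere formation and NESTIN, SOX1 or SOX2 staining do not guarantee that an older stock responds.

2. Split them between KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. Avoid substituting N2, which can make replicates noisy.

3. Condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours, and check viability. Monocytes survive less well in Neurobasal/B27, and RPMI with 10% serum can itself suppress differentiation.

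4. Give both arms the same batch at 5%, 12.5% and 25% for eight days. Match every dose with identically incubated cell-free medium, and include a known differentiation inducer in each base.

5. Dissociate, stain and gate all samples alike. Record the percentage positive per culture across independent experiments.

6. For each marker, fit: percent positive ~ conditioning × basal medium × dose + (1 | experiment). Add donor effects for multiple donors, and conditioning × passage if you also run the old stock. Examine the interactions, since bases with similar averages can respond differently.

If DCX and A2B5 rise only in KnockOut DMEM/F-12, the response depends on the base. If they stay flat in young cells in both bases while the inducer works, a negative conclusion becomes credible. The evidence for these settings is exploratory and limited to one line, so this comparison is also your check that they apply. Meanwhile, describe your flat histograms as specific to passage 24 in Neurobasal/B27, with masking possible.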